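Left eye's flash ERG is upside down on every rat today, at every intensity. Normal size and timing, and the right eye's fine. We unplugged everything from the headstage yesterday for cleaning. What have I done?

You've almost certainly swapped the left eye's active and reference leads at the headstage. The amplifier subtracts one from the other, so a swap flips the trace without changing its size or timing.

- Trace the left corneal lead to the positive input and its reference to the negative, using the right side as your guide.
- Record one bright flash. The a-wave should now go down and the b-wave up.
- If the wiring looks right, check for a reversed two-pin connector or an invert setting on that channel.

Today's data are usable. Once you've confirmed the cause, multiply the left traces by -1, redo the cursors and note the correction, keeping the originals. Colour-code the plugs and sockets before the next cleaning.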